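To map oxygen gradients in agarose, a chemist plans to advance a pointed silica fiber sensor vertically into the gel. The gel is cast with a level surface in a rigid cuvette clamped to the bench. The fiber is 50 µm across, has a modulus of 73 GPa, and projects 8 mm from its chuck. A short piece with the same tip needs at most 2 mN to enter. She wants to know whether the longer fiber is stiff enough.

**Which end conditions describe this insertion?**

The chuck fixes the base, so the choice depends on the tip. A tip must be treated as free, with an effective length factor of K = 2, when it presses on something curved, mobile and tough, such as a sheathed ganglion. There it may slip or travel sideways with the tissue. This gel is level, confined and entered at a right angle, so the point stays where it lands. The ordinary fixed-pinned factor, K = 0.7, applies.

**Does the fiber pass the buckling check?**

Yes. For a circular section, I = πd⁴/64, which is 3.1 × 10⁻¹⁹ m⁴. Euler's formula, P = π²EI/(KL)², then gives about 7 mN. That is three and a half times the largest entry force. She can proceed, watching the first insertion to confirm that the fiber stays straight.

**Would using K = 2 lead to a better decision?**

No. It would predict about 0.9 mN and reject a suitable sensor because of sideways motion that this setup prevents. A thicker replacement would disturb more of the gel she wants to measure.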